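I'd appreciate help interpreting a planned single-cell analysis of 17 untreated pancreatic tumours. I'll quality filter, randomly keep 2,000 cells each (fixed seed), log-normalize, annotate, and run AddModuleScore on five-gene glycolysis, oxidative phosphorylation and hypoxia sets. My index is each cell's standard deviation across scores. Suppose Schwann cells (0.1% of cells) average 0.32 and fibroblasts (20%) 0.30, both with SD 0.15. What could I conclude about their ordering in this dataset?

You couldn't conclude which cell type has the higher index. A gap of 0.02 is small enough that a different random seed could reverse it.

You will keep 34,000 cells, including about 6,800 fibroblasts but only about 34 Schwann cells. Treating cells as independent, the standard error of the fibroblast mean is 0.15/√6,800, or roughly 0.002, so that mean will barely move between draws. For Schwann cells it is 0.15/√34, or roughly 0.026, which exceeds the gap itself. A rough 95% interval for the difference runs from −0.03 to +0.07.

Even if Schwann cells really are 0.02 higher in the full dataset, roughly one subsample in five would put them below fibroblasts, assuming you are keeping a small share of the available cells. Reversals would be rarer if you were keeping most of them. Fixing the seed makes the draw repeatable, but does nothing to make it more representative.

These scores are cheap to compute, so annotate and score all the cells that pass quality filtering. If you must downsample, annotate first, keep every Schwann cell and thin only the abundant types. Score them together, because AddModuleScore chooses its control genes from the cells supplied. Then compare the two types within each tumour that has enough of both, since the Schwann cells may come mostly from a few patients. With the present design, report the ordering as unresolved.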